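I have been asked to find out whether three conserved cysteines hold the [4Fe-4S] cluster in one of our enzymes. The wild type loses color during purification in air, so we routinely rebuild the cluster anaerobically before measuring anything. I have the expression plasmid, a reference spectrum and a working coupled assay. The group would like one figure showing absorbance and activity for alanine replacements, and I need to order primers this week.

Our routine worries me, because it takes every measurement after the step most likely to hide a defect. With iron and sulfide in excess, two remaining cysteines may be enough to take up a cluster. I could see overlapping spectra and around two-thirds of normal activity, and wrongly rule out a real ligand.

So the primer order has to cover seven constructs: three singles, three pairs and the triple. Only the triple is a reasonable candidate for a cluster-free control. If the model shows a spare cysteine nearby, I will also change it by itself and with its neighboring ligand, watching for a sharp added loss that would suggest substitution.

Purification day matters most for the spectra. I will keep time in air the same for all samples and scan them as soon as they elute. My occupancy estimate will be the variant's A410/A280 over the wild type's A410/A280. A single might be down by about half here.

Next I will give everything the same reconstitution, desalt, match concentrations and scan again. The treated triple will show me nonspecific absorbance. The figure needs both sets of spectra side by side.

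For activity, I will begin with equal protein and a common axis, replicating enough to resolve a 30% decrease. I will raise variant loading only if the pilot is faint. I also need enzyme and time titrations, because a nonlinear coupled response could flatten the differences.

I will believe the assignment if losses deepen from singles to doubles to triple and the multiple variants remain folded. Color cannot identify the cluster type, so I will book EPR and measure iron and sulfide.

These expectations rest on very few proteins, and plenty of iron-sulfur enzymes fail after one substitution. My own series will show which kind we have, though it will not tell me what works in cells.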